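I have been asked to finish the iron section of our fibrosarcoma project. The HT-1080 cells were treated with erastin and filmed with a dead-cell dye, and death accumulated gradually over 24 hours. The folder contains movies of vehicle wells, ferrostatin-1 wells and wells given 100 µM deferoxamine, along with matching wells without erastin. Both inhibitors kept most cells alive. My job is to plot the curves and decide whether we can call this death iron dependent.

Is there any reason to distrust deferoxamine here? I would worry if we had destroyed GPX4 rapidly with light. Deferoxamine enters cells poorly, so in that setting it can spare the neighbors while the triggered cells die, even after hours of pretreatment. I would then need a membrane-permeable chelator, such as 100 µM 2,2′-bipyridyl, to test the triggered cells.

Our trigger, though, was erastin acting over a day. Deferoxamine often blocks this slower, drug-induced death, and it has protected these cultures. Every cell received the drug, so there are no untriggered neighbors whose survival could pass for rescue. The ordinary reading holds.

I will plot percent death against time for each well and compare areas under the curves with vehicle. Experience with chelators differs among labs, so I will check that protection holds in each replicate and that cells given deferoxamine alone look healthy. Then I will report that the data support iron-dependent death, with ferrostatin-1 corroborating ferroptosis. I see no need for another chelator.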